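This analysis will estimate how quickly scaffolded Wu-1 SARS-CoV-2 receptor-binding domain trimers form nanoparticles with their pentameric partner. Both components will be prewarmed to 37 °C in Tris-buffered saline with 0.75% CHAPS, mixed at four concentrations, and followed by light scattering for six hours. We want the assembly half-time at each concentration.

The cuvette would sit at about the temperature where one trimer of this kind is known to melt in 0.75% CHAPS. Its literature value, roughly 49 °C, apparently comes from buffer without the detergent. Since scattering rises with aggregation as well as assembly, a smooth trace at 37 °C could yield a meaningless half-time.

Before collecting kinetics, we will scan each component's tryptophan fluorescence from 20 to 95 °C, running portions of the same batch with and without CHAPS together. Detergent shifts vary in sign and size from lab to lab, so we will not presume one. The limit will be the earliest onset of unfolding in assembly buffer, which lies below the midpoint.

Our first candidate is 25 °C. Finished particles tolerate it, but that has yet to be shown for free trimers. A trimer-only sample will therefore spend six hours there before its ACE2 binding is compared with a −70 °C aliquot.

We will fit half-times at 25 °C if it precedes the onset and binding holds, and cool the cuvette further otherwise.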